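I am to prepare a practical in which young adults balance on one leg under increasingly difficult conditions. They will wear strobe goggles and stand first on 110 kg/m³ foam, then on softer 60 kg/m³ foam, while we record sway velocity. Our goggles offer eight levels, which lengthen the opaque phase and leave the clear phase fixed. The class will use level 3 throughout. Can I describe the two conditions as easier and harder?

I start by identifying what changes between the conditions, and here it is only the foam. Trouble arises when strobe levels themselves serve as steps, because a higher level can fail to add sway in single-leg stance on a firm surface. Our goggles stay at level 3, so occlusion and flicker frequency are the same on both pads. Moving from firmer to softer foam does grade difficulty. I will note the goggle timings, record sway and failed attempts as usual, and label the conditions easier and harder as planned.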